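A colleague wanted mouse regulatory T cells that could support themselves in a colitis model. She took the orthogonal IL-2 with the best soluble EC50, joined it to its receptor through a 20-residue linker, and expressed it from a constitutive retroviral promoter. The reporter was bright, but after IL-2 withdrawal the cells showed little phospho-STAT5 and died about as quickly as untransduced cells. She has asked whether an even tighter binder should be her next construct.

Such readings reflect both ligand binding and how long receptors remain available. A tethered, potent ligand may deplete its receptor early, although that explanation is untested. Weak variants can sustain signaling where strong ones resemble starvation, so tighter binding could fail again. She should build attenuated variants beside her original, each with several glycine-serine and CD25-derived linkers. She should then rank them by the day-five to day-one ratio of reporter-positive fractions during withdrawal, confirming with Bcl-2 and dye dilution. Support for this reversal is slim, so her own screen must pick the winner.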